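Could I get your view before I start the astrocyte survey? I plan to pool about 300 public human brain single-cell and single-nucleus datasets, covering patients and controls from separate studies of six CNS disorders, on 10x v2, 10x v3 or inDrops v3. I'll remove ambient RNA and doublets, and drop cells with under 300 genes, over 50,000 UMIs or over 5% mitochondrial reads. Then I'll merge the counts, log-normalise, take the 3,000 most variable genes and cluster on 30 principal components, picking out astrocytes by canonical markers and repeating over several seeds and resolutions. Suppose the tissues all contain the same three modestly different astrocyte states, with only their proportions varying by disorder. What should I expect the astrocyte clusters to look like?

Let's imagine we get stable clusters, all with good astrocyte markers, and they turn out to be wrong. Working backwards, we reach the merge, where nothing accounts for dataset of origin. Log-normalisation adjusts total counts, but leaves gene-specific differences between nuclei and whole cells, capture chemistries, dissociation methods and post-mortem handling. Those differences enter our variable genes and then our principal components. Ambient RNA and doublet removal won't fix them, and changing seeds will simply reproduce them.

Are they big enough? They only need to rival three modest state differences, and the contrast between nuclei and cells alone usually far exceeds that. Astrocyte identity is strong enough to survive, but the finer structure probably won't. Because disorders come from separate studies, technical clusters will also look disease-specific.

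So we should expect many astrocyte clusters grouped mainly by study, preparation and platform, with the three real states split across them or blurred within them. We should select variable genes within datasets, integrate with something like Harmony or scVI, and recluster the astrocytes. Then we check that the states recur in individual studies, which guards against overcorrection, and compare per-donor proportions against controls from the same study. Where a study lacks its own controls, we can't cleanly separate disorder from batch.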